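A pharmacologist would naturally assume that an inhibitor's inactive relative shows only background toxicity. Yet I read that in some leukaemia lines the control compound PIR3.5 kills more cells than the inhibitor IPA-3. Nobody knows why, and subtracting it would wipe out any killing due to inhibition.

Disinfection reactors have a similar trap. Uncoated rough plastic takes bacteria out of suspension, probably by letting them stick, while plastic with a light-sensitive coating takes few in the dark. Subtracting the first shortchanges the coating. In both, the supposed blank is doing something that resembles success.

Now for my own job.

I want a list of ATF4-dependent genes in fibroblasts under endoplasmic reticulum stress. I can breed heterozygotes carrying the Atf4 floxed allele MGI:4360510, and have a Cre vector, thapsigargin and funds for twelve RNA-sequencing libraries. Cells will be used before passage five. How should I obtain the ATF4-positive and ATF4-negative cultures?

Splitting one homozygous culture into Cre and no-Cre halves is tempting, but my baseline would then be a modified one. If a baseline has already travelled the way the treatment goes, their difference understates the effect. The cassette would be my PIR3.5, and this cassette is known to disrupt the first splice donor, producing a null without Cre. Real targets would drop off my list.

The evidence doesn't cover fibroblasts, so I'll check. I'll sequence the insertion junctions, intercross heterozygotes, and derive wild-type and homozygous littermate cultures without Cre. After thapsigargin I'll blot for ATF4, confirming stress with spliced Xbp1. I expect a band only in wild types; if those are blank too, the assay needs fixing.

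If the null is confirmed, I'll skip Cre and sequence three independent cultures of each genotype, stressed and unstressed, describing the homozygotes as constitutively ATF4-deficient.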